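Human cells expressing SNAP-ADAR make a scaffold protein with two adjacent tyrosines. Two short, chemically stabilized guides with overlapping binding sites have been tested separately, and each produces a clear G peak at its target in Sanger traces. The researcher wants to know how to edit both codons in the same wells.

The G peak records a past visit, because inosine remains after a guide leaves. Competition instead depends on occupancy, which is roughly visit frequency multiplied by visit duration. If visits are brief, edits accumulate while the site stays mostly vacant, however chemically stable the guide is. An overlapping guide can then work almost unhindered. Therefore, first co-transfect both guides at their validated doses. Brief binding is inferred from sparse evidence, so compare each site's G/(A+G) against dose-matched wells with a non-overlapping, enzyme-recruiting partner. Stagger or redesign only if the loss is overlap-specific.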